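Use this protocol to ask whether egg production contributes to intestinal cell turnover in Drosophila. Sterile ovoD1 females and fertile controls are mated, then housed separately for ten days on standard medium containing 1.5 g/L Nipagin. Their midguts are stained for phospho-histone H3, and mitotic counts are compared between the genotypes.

Only the fertile females will have larvae in their vials. Food that larvae do not work can develop microbial slime, as happens with virgins. The resulting gut stress could raise divisions in sterile females and disguise a real dependence on egg production.

1. Pilot the sterile females under the planned housing conditions and look daily for a mucous layer. A shared recipe does not ensure equally clean surfaces.
2. If a layer forms, give both genotypes about 3 g/L Nipagin with the same solvent content. Treating only one would introduce a dietary difference, and Nipagin itself affects the microbiota.
3. Confirm clean surfaces, normal survival and normal laying by fertile controls. The dose comes from laboratory practice, and the larval explanation remains unproven.
4. Replace all vials every one or two days to limit microbial buildup.
5. Log surfaces at each change, exclude slimy vials under a rule set beforehand, and report losses by genotype so that uneven exclusions are visible.
6. Compare absolute counts using vials as replicates, because vial mates share their exposure.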